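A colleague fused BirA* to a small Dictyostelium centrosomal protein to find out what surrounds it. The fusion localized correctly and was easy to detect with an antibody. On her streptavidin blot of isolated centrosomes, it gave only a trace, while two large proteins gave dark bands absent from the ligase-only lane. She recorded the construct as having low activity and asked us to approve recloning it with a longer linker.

Recloning is premature, because the two dark bands indicate that the ligase works. Her assessment assumes that the protein nearest the enzyme must collect the most biotin. That is usual, but intensity also depends on how much protein is nearby and how readily it accepts the label. Dictyostelium γ-tubulin, for instance, stays faint as a fusion while strongly labeling neighboring scaffolds. Whether her bait behaves similarly needs its own test.

She should cut a broad blot into strips, probe them separately with streptavidin and antibodies against the bait and likely neighbors, and realign them. The carboxylases near 77 and 80 kDa count as background. She should then move the ligase onto one of the identified neighbors.

If that fusion labels other proteins well but barely marks her original bait, the two directions together suggest a real neighbor that accepts biotin poorly. If it marks her bait strongly, she should examine tag position and abundance. In either case, she should keep the present construct, whose specific labeling already supports proximity.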